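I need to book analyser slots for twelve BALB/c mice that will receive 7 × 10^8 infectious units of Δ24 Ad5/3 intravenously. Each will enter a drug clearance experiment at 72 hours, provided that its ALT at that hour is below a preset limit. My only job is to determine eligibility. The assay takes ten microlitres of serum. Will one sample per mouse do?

Blood loss would be the usual concern, but this assay needs very little.

One sample from a changing response does give me pause, since brief injury can pass unseen. These vectors can raise enzymes at 12 hours, probably through capsid damage involving liver macrophages, while injury linked to viral expression may follow at 48–72 hours. Labs see differing patterns, so anyone claiming safety must check both windows in their own system.

But my question is only whether ALT is below the limit at 72 hours. An earlier rise that has cleared can't change that, and one that persists will be measured. I'll book twelve slots and check each mouse once, at 72 hours.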